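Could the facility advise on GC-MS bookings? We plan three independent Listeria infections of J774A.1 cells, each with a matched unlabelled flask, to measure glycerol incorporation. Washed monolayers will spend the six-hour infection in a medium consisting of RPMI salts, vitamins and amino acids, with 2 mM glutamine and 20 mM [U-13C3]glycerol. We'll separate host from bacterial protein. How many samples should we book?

Natural 13C could be mistaken for incorporation, but your unlabelled flasks provide that baseline.

When a tracer travels through a host cell, we check for a competing fuel that might stop it getting in. In these macrophages, even 2.5 mM glucose can prevent glycerol from labelling either partner, probably by inhibiting uptake, and so give a false negative. That requires glucose during labelling, however. Your wash removes the growth medium, and your recipe contains neither sugar nor serum.

Please book twelve samples: three infections, two flasks each, and two fractions per flask. Keep your medium and six-hour harvest as written, and we'll report corrected bacterial enrichment beside the host's.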